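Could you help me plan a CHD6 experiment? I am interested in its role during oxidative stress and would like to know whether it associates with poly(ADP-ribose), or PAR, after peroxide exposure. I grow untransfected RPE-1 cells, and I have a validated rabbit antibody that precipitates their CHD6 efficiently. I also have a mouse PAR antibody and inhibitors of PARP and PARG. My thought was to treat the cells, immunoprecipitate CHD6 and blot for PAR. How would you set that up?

Go ahead with the co-immunoprecipitation. It runs into trouble when CHD6 is overexpressed, because the surplus protein suppresses PAR production and leaves little to recover. Your cells are untransfected and contain only their normal amount of CHD6, so that concern does not apply.

1. Prepare three sets of dishes, all with 5 µM PARG inhibitor to preserve the polymer. Give one no peroxide, give the second 1 mM peroxide for one hour, and pretreat the third with PARP inhibitor before the same peroxide exposure.
2. Rinse with cold PBS and lyse on ice in 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT. Include protease, PARP and PARG inhibitors so that the proteins survive and PAR is neither made nor lost in the tube.
3. Sonicate briefly, spin out the debris and equalize the protein concentrations. Save some of each extract as input.
4. Divide each extract between your CHD6 antibody and an equal amount of nonspecific rabbit IgG. Rotate for about two hours at 4°C, then add protein A beads for another hour.
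5. Wash the beads three to five times in cold lysis buffer and elute in hot SDS sample buffer.
6. Run the inputs and eluates and probe for PAR, keeping the entire lane because the signal is usually a smear. Probe a parallel blot for CHD6 to confirm comparable recovery.

Association would appear as a PAR signal in the CHD6 precipitate that exceeds the IgG background, rises with peroxide and disappears with PARP inhibition. That pattern would place CHD6 in PAR-containing material, but a partner could provide the link, or CHD6 could itself carry the modification. You would need purified protein to establish direct binding.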